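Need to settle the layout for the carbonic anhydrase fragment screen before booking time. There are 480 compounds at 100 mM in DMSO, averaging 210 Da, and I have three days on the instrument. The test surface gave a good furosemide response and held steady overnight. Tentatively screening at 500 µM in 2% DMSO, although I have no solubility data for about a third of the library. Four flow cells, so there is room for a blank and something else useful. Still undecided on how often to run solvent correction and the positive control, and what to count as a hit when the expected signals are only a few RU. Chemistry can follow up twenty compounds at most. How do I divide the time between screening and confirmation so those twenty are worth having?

I'd spend half the time screening and half confirming. With 30 second injections, 30 second dissociation and washes, allow about three minutes per cycle, or 30 hours including controls. Then spend six hours retesting the best 60 and about 20 on duplicate six-point twofold series from 1 mM for the best 30, leaving slack for setup and analysis.

Keep 500 µM, topping up the 0.5% DMSO from your stocks to match the 2% buffer, and include 0.005% Tween 20. Check diluted plates for turbidity beforehand and run doubtful compounds at 200 µM.

Use a blank, two carbonic anhydrase densities and an unrelated protein matched to the higher density. Run solvent correction from 1.5 to 2.8% DMSO at the start, end and every 50 cycles, with 20 µM furosemide and buffer blanks every 20.

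Normalise for molecular weight and furosemide drift, then call hits above three standard deviations of the blanks. A typical fragment should saturate at about 64% of furosemide's Rmax, so reject responses well above that, along with irregular curves and comparable binding to the unrelated protein.

Finally, retest survivors with 2 µM acetazolamide in both buffer and samples, which should abolish active-site binding. Choose up to twenty on competition, ligand efficiency and chemical diversity, capping primary sulfonamides so they don't fill the list.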